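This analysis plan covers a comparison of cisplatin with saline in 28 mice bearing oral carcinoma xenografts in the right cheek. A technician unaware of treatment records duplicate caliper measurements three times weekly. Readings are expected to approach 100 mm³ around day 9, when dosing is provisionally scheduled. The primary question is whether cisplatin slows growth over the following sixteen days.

Early readings arise from tumor and surrounding muscle pressed together, so 100 mm³ may represent almost no tumor despite duplication and masking. They will therefore not determine eligibility, strata or growth ratios. We will derive volumes by automated left-right subtraction of CT scans, randomize within volume blocks, and compute fold-change between scans only where baselines greatly exceed rescan error. Because validation is sparse, tumor-free cheeks will establish the floor that enrolled mice must exceed. Should imaging be unavailable, all mice will be randomized on day 9 and compared on absolute day 25 volume.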